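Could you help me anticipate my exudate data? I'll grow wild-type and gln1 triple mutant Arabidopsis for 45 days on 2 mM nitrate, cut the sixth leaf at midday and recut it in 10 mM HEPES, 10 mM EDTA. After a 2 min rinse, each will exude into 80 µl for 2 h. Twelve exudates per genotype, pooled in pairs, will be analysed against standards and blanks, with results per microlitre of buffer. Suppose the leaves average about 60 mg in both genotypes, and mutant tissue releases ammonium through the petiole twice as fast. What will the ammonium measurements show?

The first consideration is whether supply runs out or the bath saturates. At roughly 1 µmol of ammonium per gram, a 60 mg leaf holds about 60 nmol, which metabolism replenishes. An illustrative release of 1 to 3 nmol in 2 h uses little of that pool and gives roughly 10 to 40 µM in 80 µl. This is far below the approximately millimolar tissue concentration, so equilibration should not flatten the difference. Such levels are measurable with a sensitive assay and standards made in the same buffer.

Volume could also change. A transpiring leaf might draw up tens of microlitres, but the usual humid enclosure reduces this greatly. Uptake also removes solutes along with water, and leaves of equal size should behave similarly, so a large genotype difference in uptake would be needed to obscure a doubling.

The mutant exudates should therefore contain about twice as much ammonium per microlitre as the wild type after blank subtraction. Equal leaf masses and buffer volumes make concentration a fair measure of release per unit tissue, and pooling in pairs preserves the ratio while giving six values per genotype.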